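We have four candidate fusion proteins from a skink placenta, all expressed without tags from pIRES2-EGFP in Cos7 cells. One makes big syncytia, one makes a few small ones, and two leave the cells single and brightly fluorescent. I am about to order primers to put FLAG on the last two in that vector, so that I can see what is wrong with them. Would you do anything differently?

Reclone those two without the IRES-EGFP, and leave them untagged. That cassette can mask weak fusion even in bright cells, and FLAG might impair the proteins further. Move the other two likewise, then run both formats with empty vector and a known fusogen, staining nuclei and F-actin at 18 and 48 hours. Track transfection with GFP in separate wells. Judge activity from the cassette-free plasmids, and pursue expression only for candidates that still fail. Support for this effect is thin, so let that comparison decide whether it applies to yours.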